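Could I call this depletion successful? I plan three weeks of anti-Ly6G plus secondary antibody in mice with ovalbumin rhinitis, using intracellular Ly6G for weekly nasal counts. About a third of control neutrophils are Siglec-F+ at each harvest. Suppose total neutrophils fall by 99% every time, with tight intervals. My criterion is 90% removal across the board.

**Best answer:** You are summing two populations, and a sum can conceal one that responds poorly. With this regimen, nasal Siglec-F− cells can persist while Siglec-F+ cells fall. Laboratories disagree on that, so it needs checking whenever a substantial remainder could hide a spared subset.

Your remainder couldn't. For every 300 control neutrophils, about 100 are Siglec-F+ and 200 are negative, and you would have three left. Even if all three belonged to one subset, that subset would be down by at least 97%. Depletion might be uneven, but your verdict would be the same. Report the totals, and conclude that you met your criterion at each harvest.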